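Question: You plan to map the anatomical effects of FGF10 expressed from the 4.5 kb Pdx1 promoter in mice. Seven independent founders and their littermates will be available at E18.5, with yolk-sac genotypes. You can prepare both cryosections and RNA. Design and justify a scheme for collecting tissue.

Model answer: Integration-site artefacts are the familiar concern, but seven independent founders allow recurring effects to be attributed to the construct.

The harder issue is using a "specific" driver to set the boundaries of a search. Related lineages often share gene activity at stages that the original description skipped, so its reach is underestimated. In immunology, likewise, interferon-gamma is taken to identify peptide-specific T cells, yet in day-long cultures bystander cells produce it too.

Here the extra population is in the lung, another foregut derivative, which responds to FGF10 and briefly makes a little PDX1. A map confined to digestive organs would be too small. FGF10 can sustain this expression, probably through progenitor maintenance, and approximately half of founders develop malformed lungs.

I would therefore collect lung as an expected site, together with pancreas, stomach and duodenum. Because a single lobe may be affected, I would sample all five individually, using transgene-specific RT-PCR and in situ hybridization at several depths, with nontransgenic littermates as negatives.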